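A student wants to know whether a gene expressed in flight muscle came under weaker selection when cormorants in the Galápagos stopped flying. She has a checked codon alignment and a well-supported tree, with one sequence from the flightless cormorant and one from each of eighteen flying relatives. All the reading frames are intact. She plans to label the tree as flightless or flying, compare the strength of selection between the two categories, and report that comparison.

**Question 1. When can one comparison between two categories give a misleading direction?**

It can mislead when the test category contains several lineages. RELAX fits ω(test) = ω(reference)^K, where ω is dN/dS, and gives every test branch the same K. One subclade can pull K above 1 while another is relaxed, so the major subclades then need their own tests.

**Question 2. Could that happen in her analysis?**

No. Her flightless category is one species on one terminal branch. It contains no second lineage whose signal could be overridden and no subclades to separate. Her planned comparison is the right one.

**Question 3. How should she run and interpret it?**

She should mark that branch as test, mark the flying relatives as reference, and run RELAX once. A significant K below 1 supports relaxation, and a significant K above 1 supports intensification. A single branch may carry few substitutions, so a nonsignificant result is inconclusive. Even clear relaxation would not establish that the gene has stopped working.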